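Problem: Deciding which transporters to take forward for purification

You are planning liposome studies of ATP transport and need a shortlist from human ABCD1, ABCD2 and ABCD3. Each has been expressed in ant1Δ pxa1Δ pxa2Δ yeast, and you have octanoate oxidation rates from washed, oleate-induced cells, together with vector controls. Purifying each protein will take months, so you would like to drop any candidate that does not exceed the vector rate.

Repeat the screen with cells grown on ethanol without added fatty acids before you drop anything. Oleate gives rise to oleoyl-CoA, which ABCD2 and ABCD3 readily accept, apparently at the expense of ATP. The masking survives washing. ABCD1 favours longer chains and stays detectable, so your present data could eliminate two good candidates while appearing technically sound.

1. Check that each construct has a promoter that works without oleate, such as CTA1. Give all strains at least 24 hours in selective 0.5% glucose medium.
2. Transfer them to 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate (pH 6), with required supplements. Grow overnight at 28°C. Exclude Tween 80, which is an oleate ester. These cells retain adequate β-oxidation.
3. Wash and adjust to OD600 1 in glucose-free 9 g/L NaCl.
4. Dilute tenfold into saline with 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate. Keep the sealed vials at 28°C for one hour.
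5. Add perchloric acid and collect CO₂ in NaOH overnight. Calculate (labelled CO₂ + acid-soluble products) / (time × cell number), and compare with vector cells from the same medium.
6. Run parallel cultures supplemented with oleate for ABCD2 and ABCD3, or 100 µM C22:0 for ABCD1. Competition should reduce the advantage over vector.
7. Check positives with peroxisome-targeted ATeam in MES with 2% glucose, since CoA supply also affects oxidation. Correct for background and subtract the nonbinding sensor's 527/475 nm ratio from the active sensor's. Use a cytosolic sensor to verify similar cytosolic ATP.

Build the shortlist from these measurements. Bear in mind that ATP transport by ABCD2 and ABCD3 is so far supported only by oxidation, and that changing carbon source also shifts expression and metabolism. Your liposomes could provide the direct test of competition that is still missing.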